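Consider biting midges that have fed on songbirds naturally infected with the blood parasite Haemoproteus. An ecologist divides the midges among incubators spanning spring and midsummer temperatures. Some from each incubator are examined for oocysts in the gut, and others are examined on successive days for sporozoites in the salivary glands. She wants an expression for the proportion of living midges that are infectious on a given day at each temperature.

Give the passage from oocyst to gland its own probability at every temperature. A gland-positive midge must have acquired oocysts, with probability O. Its infection must then be one that ever reaches the glands, with conditional probability C, and must have arrived by day t, with conditional probability F(t). Multiplying gives p(t) = O × C × F(t). As F approaches one, prevalence levels off, so C equals the plateau divided by O.

Using oocysts alone assumes C = 1. Heat breaks that assumption severalfold in Plasmodium falciparum. Whether it does in Haemoproteus must be measured.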